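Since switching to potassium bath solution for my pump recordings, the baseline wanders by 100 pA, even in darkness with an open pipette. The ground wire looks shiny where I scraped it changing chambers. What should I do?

You've most likely scraped the silver chloride off the ground wire. Bare silver has an unstable potential, and with a 5 megohm open pipette, just 0.5 mV of drift gives you 100 pA.

Clean the wire with fine abrasive paper, rinse it, and leave it in household bleach for 15 to 30 minutes, until evenly dark grey. Rinse well before refitting. Do the pipette wire too, since changing pipettes wears its coating. If you have a spare Ag/AgCl pellet, swapping that in is the quickest test. Let it settle for ten minutes, zero the offset, and watch the open pipette baseline.

If it still wanders, stop the perfusion. Improvement points to a changing bath level, bubbles or incomplete solution exchange, so steady the suction, flush the line, and keep only the chlorided part of the wire submerged. If that makes no difference, look for a leak or salt film left from the chamber change, which can create a second path to ground. Rinse the chamber exterior and holder with distilled water and dry them thoroughly.

The potassium itself is unlikely to be responsible, though a change in chloride concentration will shift the wire's potential. For ion substitutions, use a 3 M KCl bridge in 2 to 3% agar near the outflow. It steadies the reference and keeps the wire safe from scrapes.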